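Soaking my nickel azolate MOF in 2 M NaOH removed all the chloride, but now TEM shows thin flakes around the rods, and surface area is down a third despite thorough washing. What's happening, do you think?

Those flakes are most likely nickel hydroxide. In 2 M NaOH, hydroxide can displace the azolate linker as well as the chloride, and the released nickel precipitates as thin sheets around the rods. They add mass with little microporosity and can cover the channel ends. Being insoluble in water, they survive washing. Some of the chloride loss may therefore reflect decomposition, so it doesn't prove a clean exchange.

The quickest check is EDS on a patch of flakes clear of the rods. Nickel and oxygen with little nitrogen would support hydroxide, whereas nitrogen at the same ratio as in the rods would suggest delaminated framework or another linker-containing phase. With copper radiation, beta nickel hydroxide gives powder peaks near 19°, 33° and 38.5°, and the alpha form a broad one near 11°. Very thin flakes may barely diffract, so a clean pattern doesn't exclude them. Linker in the spent soak, by UV or NMR, is good independent evidence of attack.

Pore collapse on drying from water could also contribute to the lost area, though it wouldn't explain the flakes. Test that by exchanging a never-dried portion into methanol or acetone for a day or two and activating gently. Residual sodium salts are unlikely after your washing, and the same EDS measurement will reveal them.

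I'd restart from fresh parent and compare 0.01, 0.05 and 0.1 M NaOH at room temperature, with enough volume to supply a few equivalents per chloride. Try three soaks of about an hour each, using fresh solution, and follow Cl/Ni after each one. Choose the mildest treatment that removes most of the chloride while preserving surface area, then wash promptly and exchange the solvent before drying.

Include a small portion in 1 M aqueous ammonia, which keeps hydroxide low but replenishes it. Use three fresh 24 hour soaks at room temperature and 1 mL per mg. This route suits the cobalt azolate Co2Cl2(bbta), though not in every lab, and may not carry over to nickel. Ammonia can extract nickel as ammine complexes, so check the soaks for dissolved metal and the solid for flakes before scaling up.

If flakes still form, try one to two equivalents of tetrabutylammonium hydroxide in methanol, or settle for partial exchange. Brief sonication and settling may remove loose flakes from the present batch, but won't repair etched rods, and an acid wash risks both the framework and its new hydroxide sites.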